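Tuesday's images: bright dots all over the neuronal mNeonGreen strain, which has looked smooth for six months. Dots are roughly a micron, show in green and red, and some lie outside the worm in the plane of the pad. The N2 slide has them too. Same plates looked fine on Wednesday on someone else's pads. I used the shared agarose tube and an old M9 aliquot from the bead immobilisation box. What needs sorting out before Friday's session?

The likeliest culprit is fluorescent bead contamination of the old M9 or shared agarose. Uniform micron-sized dots in both channels, outside the worm and on N2, point to the mount, and Wednesday's result suggests your strain is fine.

Before Friday:

- Make fresh agarose and M9 in clean tubes, using new slides, coverslips and tips.
- Image worm-free pads at Tuesday's settings: fresh agarose with fresh M9, fresh agarose with old M9, and shared agarose with fresh M9. Whichever old reagent brings back the dots is the source.
- Check the old M9 in transmitted light. Identical spheres suggest beads, while rods or irregular clumps suggest microbes or debris. Discard it either way.

If the all-fresh pad has dots too, check the glass and pipette, and borrow the supplies that worked on Wednesday. Warn whoever shares the box, and repeat Tuesday's imaging rather than scoring those puncta.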